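Cut a domain from a tagged protein, watch DNA binding weaken, and you might declare that domain necessary. Yet untagged, the shortened protein may bind perfectly well. The tag probably blocks a second surface that matters only after the cut. So a label's influence can depend on what else you have changed.

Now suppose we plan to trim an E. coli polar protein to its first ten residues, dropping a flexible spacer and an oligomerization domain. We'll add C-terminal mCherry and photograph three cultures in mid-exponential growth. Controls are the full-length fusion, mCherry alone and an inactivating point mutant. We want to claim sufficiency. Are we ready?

Again we have combined a label with a deletion, and the label's own contacts may become decisive when native ones disappear. Our full-length control therefore can't vouch for the fragment. But here the error probably runs the other way. In bacteria, mCherry seems to pair weakly, so it could repair our deletion and hand us an undeserved positive.

We aren't ready, then. This supposed monomer can apparently take over from a dimerization domain, while free tag and point mutant stay beautifully diffuse. We need tags whose pairing we control. Use superfolder GFP with lysine 206 as the monomer, and alanine-206 and N149Y versions as two dimerizers. Match linkers and concentrations, and check that each free tag is diffuse. If only the dimerizers bring our peptide to the pole, we say that it suffices when dimerized.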